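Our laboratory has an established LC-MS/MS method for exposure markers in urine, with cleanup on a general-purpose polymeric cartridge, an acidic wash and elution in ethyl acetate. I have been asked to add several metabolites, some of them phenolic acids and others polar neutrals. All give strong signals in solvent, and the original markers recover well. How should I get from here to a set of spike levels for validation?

Most people keep the cartridge and allow for a modest loss, but that can overestimate recovery about tenfold. With your wash and eluent, Oasis HLB can lose certain phenolic acids almost entirely while Bond Elut Plexa recovers them, and polar neutrals can show the opposite pattern. The supporting data are slim, so let your own urine decide.

1. Test at least two sorbent chemistries with all markers, old and new. Each needs pooled urine blanks and triplicates spiked before and after extraction.
2. Express the pre-extraction area as a percentage of the post-extraction area. Values far above 100% suggest interference.
3. Trace missing analyte through the load effluent, the wash and a further methanol elution, then change sorbent or eluent. If you must compromise, protect the markers needing most sensitivity and give poorly recovered ones their own labeled standards.
4. Increase the wash methanol five percentage points at a time, stopping before any marker declines.
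5. Only then base spike levels on recovery times matrix factor (post-extraction area divided by solvent standard area), checking dilute and concentrated urines and precision at low concentration.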